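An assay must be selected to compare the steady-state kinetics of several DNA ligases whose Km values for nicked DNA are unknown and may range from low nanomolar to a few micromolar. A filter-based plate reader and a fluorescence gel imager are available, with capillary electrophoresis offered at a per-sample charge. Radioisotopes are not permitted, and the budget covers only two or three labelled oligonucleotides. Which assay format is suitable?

Use a denaturing gel assay with one FAM-labelled nicked duplex. It measures the fraction ligated, avoiding the inner filter effects that can distort plate readings at micromolar concentrations.

Anneal a 5′-phosphorylated, 3′-FAM strand and an unlabelled upstream strand to a template. Hold labelled duplex at a few nanomolar and add identical unlabelled duplex to reach about 10 µM. Keep enzyme well below substrate, take several time points under 15% conversion, and stop in formamide and EDTA. Resolve on 15% urea gels, watching for adenylylated intermediate just above the substrate. Scout with tenfold steps, then use eight concentrations around each Km.

Send the same samples for capillary electrophoresis if the lowest concentrations defeat the imager. A molecular beacon is worthwhile mainly for later screening, since its signal may lag above a few hundred nanomolar and mimic substrate inhibition. That ceiling may differ between beacons, so check yours against the gel and stay below it.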